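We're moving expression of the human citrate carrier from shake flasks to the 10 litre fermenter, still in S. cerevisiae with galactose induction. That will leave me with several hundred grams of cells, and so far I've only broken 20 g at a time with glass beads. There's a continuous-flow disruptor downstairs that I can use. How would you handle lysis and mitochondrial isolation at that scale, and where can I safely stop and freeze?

I'd use the disruptor, then isolate crude mitochondria by differential centrifugation. Wash the cells and resuspend at about 1 g per 3 to 4 ml of cold 0.65 M sorbitol, 100 mM Tris pH 8, 5 mM EDTA and 0.2% BSA, with protease inhibitors and fresh 1 mM PMSF. Sieve out clumps, which block the valve.

Chill the head to 4°C and collect on ice. Try one pass at 30 to 35 kpsi, check breakage by microscopy, and repeat only if needed. If the machine tops out nearer 20 kpsi, expect three or so passes, cooling between them.

Clear debris at 3,000 g for 15 minutes, twice if the pellet is loose, then collect mitochondria at about 25,000 to 30,000 g for an hour. Wash in sorbitol buffer without BSA, then in Tris with 10% glycerol. Book the rotors, since spinning two litres is the bottleneck.

You can freeze either the washed cells, as thin slabs in bags, or the final mitochondria, at about 20 mg/ml protein in single-prep aliquots. Snap-frozen, both keep for months at −80°C. Run from lysis to mitochondria in one day.

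On the first run, break 20 g with beads alongside and blot the fractions. That separates poor fermenter expression from poor recovery. If carrier stays in the supernatant, recover the fragments at 100,000 g.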